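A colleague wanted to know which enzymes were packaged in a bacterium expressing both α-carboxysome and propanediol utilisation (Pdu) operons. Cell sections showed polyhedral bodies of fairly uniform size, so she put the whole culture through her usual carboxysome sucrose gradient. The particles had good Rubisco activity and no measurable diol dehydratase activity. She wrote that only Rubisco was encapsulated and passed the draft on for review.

Her conclusion is premature. Each compartment's standard purification can recover its own enzyme and leave the other undetectable, even when the particles match in size and share shell proteins. She may have discarded loaded Pdu compartments.

She should divide a fresh culture before lysis, repeat her carboxysome procedure on half, and give the remainder the standard Pdu detergent lysis and differential centrifugation. Both protocols should stay unchanged, and both products need both enzyme assays. If dehydratase is still missing, she should search the lysate and discarded fractions before calling it unencapsulated.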